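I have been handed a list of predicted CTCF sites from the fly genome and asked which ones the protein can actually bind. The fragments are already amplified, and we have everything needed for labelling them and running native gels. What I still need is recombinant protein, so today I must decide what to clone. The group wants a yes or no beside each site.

My first thought is to express just the eleven zinc fingers, but they can fail to shift genuine sites that whole Drosophila CTCF binds. Some of my noes could then be wrong, even with a working positive control. I will clone the entire coding sequence as a GST fusion, since E. coli can make enough active protein, and check that it is intact (calculated mass about 120 kDa). I will write no only when a probe stays unshifted across a full-length titration that shifts a known site. Any blank obtained with the fingers alone goes down as inconclusive.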